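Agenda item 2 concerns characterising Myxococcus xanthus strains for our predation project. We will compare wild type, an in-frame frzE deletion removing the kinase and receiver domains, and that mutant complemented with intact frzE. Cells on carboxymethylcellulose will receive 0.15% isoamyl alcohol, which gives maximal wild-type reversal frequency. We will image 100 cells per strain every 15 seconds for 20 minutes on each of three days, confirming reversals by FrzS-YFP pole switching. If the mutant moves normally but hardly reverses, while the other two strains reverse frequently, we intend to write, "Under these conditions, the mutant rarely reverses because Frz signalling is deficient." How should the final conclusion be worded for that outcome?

We will be counting changes of direction, so our first concern is whether the mutant could score low while its reversal machinery works. A cell that barely moves gives us few reversals to see, but the stated outcome has the mutant moving normally. FrzS-YFP switching also ties the scored events to real changes in polarity, so pauses and jostling should not inflate the counts in the other strains.

Could we be missing events between frames? Fifteen seconds is short compared with the runs expected even in stimulated cells, and frequent reversals in both comparison strains would show that the imaging catches them. Twenty minutes would poorly define a very long reversal interval, but we only claim that reversals are rare. With 100 cells per strain on each of three days, a few odd cells or one bad preparation could hardly produce the contrast.

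Then we need to get from the deletion to the pathway. An effect on neighbouring genes is already unlikely with an in-frame deletion, and rescue by intact frzE answers both that and the possibility of a second mutation. Removing the kinase and receiver domains together prevents us from assigning the defect to either one, but our sentence makes no such assignment. FrzE is the pathway's central kinase, so deficient Frz signalling is a fair description of its loss.

Isoamyl alcohol and carboxymethylcellulose make this a particular setting, and behaviour on prey could differ. However, all three strains receive the same treatment, the stimulus acts through Frz, and our wording already confines the claim to these conditions. Failure to respond to that stimulus is part of the signalling defect we describe.

For that outcome, we can confidently keep the sentence as planned: "Under these conditions, the mutant rarely reverses because Frz signalling is deficient."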